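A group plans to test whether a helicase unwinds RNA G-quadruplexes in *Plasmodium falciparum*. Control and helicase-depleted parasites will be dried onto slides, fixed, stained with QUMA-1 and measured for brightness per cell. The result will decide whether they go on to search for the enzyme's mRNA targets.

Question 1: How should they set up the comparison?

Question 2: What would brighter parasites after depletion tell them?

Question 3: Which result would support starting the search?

Answer 1: Run DNase, RNase and buffer-only slides in parallel for both conditions, then stain and image matched stages at identical settings.

Answer 2: Brightness alone would not establish an RNA change. Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed *P. falciparum* looks nuclear and is DNase-sensitive, so totals overstate RNA. The evidence is limited and qualitative, with no correction factor.

Answer 3: Only RNase-sensitive, DNase-resistant fluorescence counts as candidate RNA quadruplex signal. They should use the images to justify the search only if that signal increases.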